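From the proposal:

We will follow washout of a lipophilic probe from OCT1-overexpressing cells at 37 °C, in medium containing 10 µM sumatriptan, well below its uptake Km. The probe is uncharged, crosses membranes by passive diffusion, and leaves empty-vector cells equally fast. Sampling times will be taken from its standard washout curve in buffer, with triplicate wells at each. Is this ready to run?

Reviewer's comment: Adding a transported compound to preloaded cells raises the question of competition, which arises when two processes need the same scarce partner. In reconstituted DNA repair, a mismatch sensor suppresses a polymerase's background activity, possibly by monopolising its clamp. Likewise, sumatriptan well below its Km can roughly double dobutamine retention within two minutes, perhaps by occupying OCT1 from inside. A buffer curve would mislead for that probe.

Such inhibition matters only if the carrier handles an appreciable share of the efflux. This probe diffuses through the bilayer, and OCT1 adds nothing to its rate, so even fully occupied transporters would leave its exit open. The buffer curve is a sound guide. Keep the proposed times and triplicates, and proceed.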